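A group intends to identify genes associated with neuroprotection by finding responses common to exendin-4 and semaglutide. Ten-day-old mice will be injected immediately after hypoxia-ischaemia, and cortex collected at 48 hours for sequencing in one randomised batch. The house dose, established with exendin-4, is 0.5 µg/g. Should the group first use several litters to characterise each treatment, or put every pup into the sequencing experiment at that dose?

Batch effects, the familiar threat to such work, are dealt with by the single randomised run.

Less conspicuous is that a condition developed for one compound is being extended to another. Compounds seldom perform best in exactly the same circumstances, so uniformity can suppress the very activity being sought. In peroxide-stressed, neuron-like cells, for instance, an antioxidant may protect in one culture medium and fail in another, for unknown reasons, although the positive control succeeds in either.

Here the house dose favours exendin-4. Semaglutide samples could come from unprotected, metabolically stressed survivors, and real protective responses would then drop off the list of shared genes.

The preliminary litters are therefore well spent. In injured pups, 0.5 µg/g semaglutide can bring on swift, sustained hypoglycaemia and increase mortality, whereas exendin-4 does not. Sample blood glucose in each injured group before treatment and 30 minutes, 2 hours and 24 hours afterwards. Compare vehicle with single semaglutide doses of 0.25 and 0.5 µg/g, each with and without oral glucose starting at 2 mg/g. Masking by hypoglycaemia is probable but unproven, and would be supported if glucose restored protection at the higher dose. Collect tissue for sequencing only under a regimen that reduces injury, maintains glucose and adds no deaths.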